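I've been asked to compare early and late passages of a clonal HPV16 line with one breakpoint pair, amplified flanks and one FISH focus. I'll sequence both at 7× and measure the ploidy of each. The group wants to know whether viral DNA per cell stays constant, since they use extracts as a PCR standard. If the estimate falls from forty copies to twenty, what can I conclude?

Many copies and only one known address make me pause. Repeats with few outer boundaries can be counted without ever being mapped, and then get credited to the wrong place. A virus-only tandem array could be sitting unnoticed in this line, probably because shallow sequencing misses its two host junctions. Assigning everything to the mapped array would then overstate it.

But that error requires a claim about location, and I'm making none. Viral depth counts copies in every arrangement, just as the extract contains them all. I'll calculate ploidy × viral depth / baseline host depth for each passage. A fall from forty to twenty would mean that average viral DNA per cell has roughly halved.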